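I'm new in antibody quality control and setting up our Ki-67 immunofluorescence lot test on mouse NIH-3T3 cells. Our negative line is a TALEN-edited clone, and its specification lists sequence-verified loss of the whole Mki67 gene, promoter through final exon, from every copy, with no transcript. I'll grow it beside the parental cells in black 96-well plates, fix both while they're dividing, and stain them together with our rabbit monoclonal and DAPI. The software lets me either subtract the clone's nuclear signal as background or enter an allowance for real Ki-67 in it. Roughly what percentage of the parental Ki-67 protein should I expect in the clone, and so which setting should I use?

What matters is whether anything left in your clone could still encode the antibody's epitope. Some edited lines do retain protein, because a small frameshift can be bypassed by exon skipping or by translation from a later start site. Those routes need surviving coding sequence, though, and your specification describes removal of the entire gene, including its promoter. NIH-3T3 cells can carry extra chromosome copies, but the deletion is verified in every copy, and the absence of transcript independently agrees with that.

Protein inherited from the original edited cell cannot contribute either. Growing one cell into a million takes about twenty doublings, which dilutes its starting protein a millionfold even without degradation. Ki-67 also turns over within hours, so that pool disappeared long before the line reached you. Nor does the clone's growth imply that some must remain, since Ki-67 marks proliferating cells but cultured cells can divide without it.

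You will still see some nuclear signal in the clone. It will come from autofluorescence, camera offset and nonspecific binding of the primary and secondary antibodies, which are the contributions you want to estimate. Because both lines share a background and are fixed and stained together, the clone should represent them well. Fixing during growth keeps the parental signal strong, and DAPI lets you outline nuclei whether or not they stain for Ki-67. Loss of the protein can alter chromatin organisation somewhat, but that should have little effect on background compared with the parental signal. Entering an allowance would treat part of this nonspecific staining as real protein and make an antibody lot look more specific than it is.

Expect 0% of the parental Ki-67 protein in the clone, and use the setting that subtracts its nuclear signal as background. With the whole gene gone from every copy and no transcript, you can be very confident in that choice.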